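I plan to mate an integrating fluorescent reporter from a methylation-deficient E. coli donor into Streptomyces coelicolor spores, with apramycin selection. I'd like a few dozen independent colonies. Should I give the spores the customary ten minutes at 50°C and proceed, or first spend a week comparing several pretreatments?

Applying a stress by custom can be a mistake, because the useful one varies from organism to organism. In Fusobacterium animalis, for instance, 15 minutes at 42°C brings no significant gain, while the same time in 12% ethanol gives about fourfold, at least in one strain.

That trap requires the custom to have come from some other organism. Yours was developed for Streptomyces spores, in which brief heating promotes germination, and it is standard for matings with S. coelicolor. So take the first route. Heat the spores in 2×YT broth at 50°C for ten minutes, let them cool, mix with washed donor and plate as usual. There is no reason to screen alternatives or add an ethanol step.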